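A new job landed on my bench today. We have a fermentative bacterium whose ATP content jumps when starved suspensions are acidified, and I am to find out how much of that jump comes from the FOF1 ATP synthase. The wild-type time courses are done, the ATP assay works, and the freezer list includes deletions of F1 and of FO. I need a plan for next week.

It would be quickest to thaw only the F1 deletion and call it background. But after starvation that mutant may also be poor at substrate-level phosphorylation, in which case it would lie flat whatever caused the wild-type jump. An FO deletion with healthy metabolism may still rise after acid, and I would have wrongly assigned that portion to the synthase. So I need both, each tested for its ability to make ATP.

1. I will confirm that neither mutant retains a wild-type allele, then grow all three strains near pH 6 with matched aeration, as the mutants may need oxygen and tolerate acid badly.
2. I will starve them for about three hours at 30 °C in 100 mM potassium phosphate, pH 6.9, with 2 mM magnesium sulfate.
3. I will move them into 10 mM phosphate and titrate the HCl needed to lower the pH by 3.5 units.
4. I will split every starved batch into acid, mock and 5 mM glucose portions. This is the essential step, and neither sequencing nor plating replaces it.
5. I will record absolute ATP per biomass as well as fold changes, since baselines may differ, and compute R(t) = [ATP(t) − ATP(0)]pulse − [ATP(t) − ATP(0)]mock.
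6. I will look at glucose first. A mutant far below wild type has an inconclusive acid trace, which I must not subtract.
7. For a mutant that responds normally, R(wild type) − R(mutant) after acid is my provisional estimate. I will list its remaining rise as unexplained. Without a qualifying mutant, the share goes unquantified.
8. I will cross-check ATP hydrolysis in washed membranes, including wild type given 100 µM DCCD for 30 minutes to inhibit FO. An FO deletion may keep active F1, though hydrolysis does not prove synthesis.

The evidence for these mutant quirks is thin and their causes are unsettled, so my own glucose tubes must choose the blank. None of this will establish oxidative phosphorylation during growth.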